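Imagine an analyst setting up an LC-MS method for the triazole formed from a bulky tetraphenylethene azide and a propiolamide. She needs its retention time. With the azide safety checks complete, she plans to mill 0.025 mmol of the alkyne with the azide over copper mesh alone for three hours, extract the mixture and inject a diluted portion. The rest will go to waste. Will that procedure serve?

You may already be reaching for the sodium ascorbate, so let us recall when it matters. With this sort of pair, three hours on plain mesh delivers roughly ten percent of the possible triazole. An equivalent of ascorbate about triples that, and running on to eight hours more than doubles it once more. Someone who used the short, plain run to decide whether mesh is any good could throw away a perfectly serviceable catalyst.

Now, what will our analyst write down at the end of the day? A retention time. Ten percent of 0.025 millimoles is two and a half micromoles, vastly more than an LC-MS injection requires. Leftover starting materials have different masses from the product, so she can pick out the triazole by its own ion. She draws no conclusion about the copper, and five more hours of milling would only give her more material to dilute and discard.

So she should go ahead as planned: mill for three hours over mesh alone, filter and dilute the extract, and record when the triazole elutes.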